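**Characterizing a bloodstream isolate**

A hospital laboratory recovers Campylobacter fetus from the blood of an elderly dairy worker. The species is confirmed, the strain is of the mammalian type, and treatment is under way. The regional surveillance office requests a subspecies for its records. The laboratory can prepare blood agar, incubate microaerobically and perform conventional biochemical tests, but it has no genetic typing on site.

The deciding measurement is the highest glycine concentration at which the isolate grows. Traditional keys assign anything growing at 1% to subsp. *fetus*, yet subsp. *venerealis* can tolerate up to 1.1%. Although most human isolates are *fetus*, a laboratory identification requires growth beyond that limit.

First, prepare media on both sides of the boundary. One sensible but unvalidated set contains 0, 10, 11, 12, 13 and 15 g of glycine per liter, giving 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. These amounts refer to finished medium. Blood added on top of the calculated volume lowers every concentration and can make a strain look more tolerant than it is.

Second, inoculate two plates per level from a McFarland 1 suspension. Treat genetically identified strains of *fetus*, classical *venerealis* and biovar intermedius identically. Hold the plates for about 72 hours at 36–37°C in a microaerobic atmosphere.

Third, examine the controls. Each must grow on the glycine-free plate, and only *fetus* should grow above 1.1%. This local check matters because the boundary has not been widely verified. Then note the last level with definite growth of the patient's isolate.

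Fourth, determine selenite reduction and H2S production in cysteine medium, and interpret them together with the endpoint.

| Glycine endpoint | Both reactions | Presumptive name |
|---|---|---|
| Above 1.1% | Positive | Subsp. *fetus* |
| 1.1% or below | Positive | Subsp. *venerealis* biovar intermedius |
| 1.1% or below | Negative | Classical subsp. *venerealis* |

The first two rows differ only in the endpoint, and growth at 42.5°C is too variable to replace it. Equivocal or unlisted patterns call for repetition or referral, and either form of *venerealis* needs genetic confirmation. The report should give the levels examined. Where only growth at 1% is known, it should leave the subspecies undetermined and state that *venerealis* is not excluded.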